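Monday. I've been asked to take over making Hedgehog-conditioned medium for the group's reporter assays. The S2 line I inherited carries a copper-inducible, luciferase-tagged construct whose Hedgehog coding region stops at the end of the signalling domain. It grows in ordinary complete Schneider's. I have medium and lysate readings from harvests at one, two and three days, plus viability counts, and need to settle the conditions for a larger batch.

I'll keep the ordinary medium and pick the harvest with the most activity per mL of supernatant while the cells are still healthy. Extra cholesterol would be worth adding for overexpressed full-length Hedgehog, since S2 cells make no sterols and serum can supply too little for self-cleavage, stranding precursor inside. But my construct ends after the signalling domain, so it is HhN. It has no cleavage step and takes on no cholesterol. Supplementing should gain me little, and I can choose directly from the readings I have.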